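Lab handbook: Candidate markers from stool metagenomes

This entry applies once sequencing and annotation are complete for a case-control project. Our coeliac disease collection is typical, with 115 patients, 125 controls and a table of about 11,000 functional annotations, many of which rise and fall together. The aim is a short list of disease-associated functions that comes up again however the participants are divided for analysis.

Requiring recurrence makes ranking stability decisive, because one missed cutoff eliminates an annotation.

1. In each of ten training splits, average Gini importance over 20 random forests. SHAP can empty the final list at similar accuracy.
2. Keep annotations above the sorted curve's knee, since suitable counts vary. Refit for up to five rounds, intersecting the splits' lists each round.
3. Inspect rounds before the best-AUC one, because easily separated classes stay accurate while informative annotations disappear.
4. Compare both metrics' selection frequencies on identical splits, because other labs report mixed results.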